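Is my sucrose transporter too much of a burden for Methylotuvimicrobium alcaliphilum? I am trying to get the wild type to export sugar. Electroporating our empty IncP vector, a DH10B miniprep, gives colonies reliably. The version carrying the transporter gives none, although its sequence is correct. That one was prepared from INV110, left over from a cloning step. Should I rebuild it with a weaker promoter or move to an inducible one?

Hold off on rebuilding, because your plates cannot yet tell you anything about burden. The two plasmids differ in their production host as well as their insert. DH10B methylates DNA with Dam and Dcm, while INV110 does neither. Although unmethylated plasmid helps in many bacteria, it can abolish transformation in M. alcaliphilum.

Put the transporter construct into DH10B and purify it alongside the empty vector. Don't substitute BL21, as it has no Dcm. Pulse equal masses into one batch of cells, include a no-DNA sample, and do this about three times. Compare colonies / (micrograms of DNA × fraction plated), and verify candidates by PCR.

If the construct now establishes, go on to measure sugar export. If only the empty vector works, you have grounds to suspect the construct or its preparation. The methylation effect is not widely tested, so this check is worth doing carefully.

If both yields are low, the native plasmid may be competing with your IncP backbone. Conjugation can suffer from that too, so consider a cured recipient.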